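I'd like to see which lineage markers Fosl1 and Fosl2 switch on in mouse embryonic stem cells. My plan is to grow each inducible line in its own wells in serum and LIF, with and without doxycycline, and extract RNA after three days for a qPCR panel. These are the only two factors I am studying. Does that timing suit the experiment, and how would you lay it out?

Three days suits these two. An early collection matters in pooled screens, where many potent factors act within a day and some then dwindle among faster-growing cells. You are asking specifically about Fosl1 and Fosl2, which noticeably activate lineage markers by day 3 rather than day 1, so collecting at 24 hours could miss the response you want. Set up replicate induced and uninduced wells for each line, normalise the markers to stable reference genes, and compare each line with its uninduced control. Extract the RNA on day 3 as planned.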